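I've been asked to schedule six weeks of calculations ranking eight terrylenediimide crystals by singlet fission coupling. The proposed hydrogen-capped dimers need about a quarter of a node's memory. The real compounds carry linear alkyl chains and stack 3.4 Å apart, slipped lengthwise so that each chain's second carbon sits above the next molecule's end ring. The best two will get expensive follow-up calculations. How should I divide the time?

Memory is what people usually fear with cores this large, but these jobs fit comfortably.

The timetable does assume that I can remove material from where two molecules meet without changing their interaction. Groups that barely move a molecule's excitation energies may still disturb a neighbour's orbitals at close range. If I omit them throughout, a more expensive method will simply inherit the omission.

Here the omitted group is the stretch of chain above the end ring. In perylenediimides, chains placed like that can change the coupling up to about twofold, in either direction, probably through their contact with the core. I don't know that terrylenediimides behave likewise, or by how much. If they do, I could spend most of my allocation refining the wrong two crystals.

I'll put cap validation ahead of the ranking, and provisionally give it two weeks. After inspecting all eight intact dimers, I'll keep every chain through its contacting atoms, which means at least ethyl, in the crystal orientation. Methyl stops one carbon short, so its agreement with hydrogen would settle nothing. Each packing with contacts gets a capped and a full-chain coupling at the same affordable level and the same core geometry. An adequate cap should reproduce the full-chain value; otherwise I'll lengthen it.

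Weeks three and four go to ranking with the accepted models. The last two go to follow-up, with room for a third candidate if truncation error leaves second place undecided.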